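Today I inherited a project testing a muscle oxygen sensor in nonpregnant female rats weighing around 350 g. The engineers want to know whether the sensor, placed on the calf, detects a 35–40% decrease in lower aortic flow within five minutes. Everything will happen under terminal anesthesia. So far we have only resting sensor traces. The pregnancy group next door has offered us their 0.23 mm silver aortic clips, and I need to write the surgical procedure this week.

Most people would borrow those clips, since the pregnancy model is commonly said to reduce perfusion by about 40%. In a pregnant rat, however, that gap takes away roughly 85% of distal aortic flow at placement. I have no reason to expect it to be gentle in a similarly sized nonpregnant animal. A sensor could easily detect near occlusion and still miss the change the engineers care about, so choosing a much wider gap is my main job.

1. I will write down the target as the distal abdominal aorta, volume flow, and the first five minutes after clipping. A borrowed size has to match that vessel, quantity and time. Pressure figures do not qualify, and neither do tissue flows taken days later, when compensation has probably occurred.

2. I will begin at 0.43 mm, or 0.017 inch, with 0.38 and 0.48 mm spacers also on hand. This starting value comes from older calibration and is meant for pregnant rats, so it is only a first guess for ours.

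3. In pilot animals, I will fit a transit-time flow probe distal to the clip site, between the renal arteries and the iliac bifurcation. With anesthesia steady, I will record for ten minutes, apply the clip, and record for five more.

4. For each rat, I will compute the percentage reduction as 100 × (1 − flow after / flow before). We are on target when 60–65% of baseline remains.

5. If too little flow remains, I will open the gap slightly, and if too much remains, I will close it slightly. The relationship is nonlinear, so I cannot scale the gap in proportion to the error.

6. I will repeat the calibration whenever body size or clip design changes.

Sensor testing can then begin, and my report will give the measured flow reduction beside the gap.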